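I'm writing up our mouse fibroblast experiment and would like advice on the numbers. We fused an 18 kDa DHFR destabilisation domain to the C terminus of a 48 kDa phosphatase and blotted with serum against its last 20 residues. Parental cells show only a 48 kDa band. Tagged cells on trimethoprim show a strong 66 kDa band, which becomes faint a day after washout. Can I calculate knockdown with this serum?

Yes, you can. Tagging sometimes abolishes recognition by a serum against the tagged end, in which case even stabilised cells show no fusion band. Your trimethoprim lane has one at exactly the combined mass, so the serum is suitable.

Dilute that lysate serially to find the linear range and detection limit. Subtract background from the 66 kDa bands, normalise for loading, and calculate 1 − (washout signal / trimethoprim signal) from readings within that range. Repeat with independent cultures and report the decrease as knockdown.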